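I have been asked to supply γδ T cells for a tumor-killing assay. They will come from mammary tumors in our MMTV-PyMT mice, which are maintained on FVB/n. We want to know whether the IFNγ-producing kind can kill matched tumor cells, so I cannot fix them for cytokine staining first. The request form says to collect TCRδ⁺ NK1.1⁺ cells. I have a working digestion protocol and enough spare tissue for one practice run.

The γδ subset that NK1.1 favors depends on the mouse strain. It goes with CD27⁺ IFNγ-biased cells in C57BL/6J, but with CD27⁻ IL-17-biased cells in FVB/n lung and lymph nodes. If I follow the form, I could hand over IL-17-biased cells and have their behavior credited to IFNγ producers.

My starting gate will therefore be CD27⁺ within live, single CD45⁺ CD3⁺ TCRδ⁺ events, at any NK1.1 level. I need a tube lacking only the CD27 antibody to draw that line, and I will keep the negative side as a comparator.

I cannot assume that tumors follow lung and nodes, so the practice run has to answer that. I will plot NK1.1 against CD27 and look for CD3-bright, PD-1-high cells in my collection gate, as these suggest Vγ6⁺ carryover. Then I will give aliquots of both fractions three hours in PMA, ionomycin and brefeldin A and stain for IFNγ and IL-17A. If the CD27⁺ fraction shows the expected bias, I will supply it, labeled as enriched for IFNγ producers.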